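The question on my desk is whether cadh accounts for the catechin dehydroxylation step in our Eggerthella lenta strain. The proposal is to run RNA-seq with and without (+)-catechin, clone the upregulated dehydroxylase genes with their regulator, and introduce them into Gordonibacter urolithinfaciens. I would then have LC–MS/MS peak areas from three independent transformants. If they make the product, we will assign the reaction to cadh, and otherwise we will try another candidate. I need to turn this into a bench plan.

The weak point is letting induction define the insert. The catechin enzyme needs accessory genes that Gordonibacter does not functionally replace, and those genes are expressed constitutively. They would never make my upregulated list. I would end up with cadhABC and cadR, see no product and abandon the right enzyme. With its own accessory set included, the enzyme is active in this host, so I will design from the genome.

First, I'll find cadhABC and cadR and read through the entire tandem dehydroxylase array. The shared accessory genes sit at its end, so looking only at the subunits' immediate neighbors won't do.

Second, I'll combine cadhABC, cadR and that complete shared set in one construct, keeping their promoters. A flat expression profile or an unpromising annotation is no reason to leave a gene out. The set must be the one from this array, since accessory sets cannot be assumed to be interchangeable.

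Third, I'll sequence the plasmid and move it into G. urolithinfaciens, with empty vector going into a parallel batch. Testing it in Escherichia coli along the way would tell me nothing, because the accessory genes don't make the enzyme active there.

Fourth, I'll provide the right substrate. Catechin has to be ring-opened before it can be dehydroxylated, and my recipient can't do that. I'll feed ring-opened (+)-catechin if we can obtain it, or else co-incubate with a strain expressing the cleaving enzyme Cber. The control cultures will get the same treatment.

Fifth, I'll incubate the three transformants, the empty-vector strain and the donor anaerobically and compare their dehydroxylated product peaks. Detecting Cadh protein would not answer the question. Product in the transformants and donor, with none in the empty-vector control, will let me assign the reaction.

I'll start today by drawing the plasmid with cadhABC, cadR and every accessory gene at the end of the array.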